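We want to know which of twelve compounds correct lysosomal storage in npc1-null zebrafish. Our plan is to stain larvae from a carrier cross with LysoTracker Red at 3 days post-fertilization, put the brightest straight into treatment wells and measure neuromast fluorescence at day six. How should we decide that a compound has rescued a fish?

Your apparent rescues could be healthy siblings, because freshly stained mutants are hardly brighter than the rest. Fix enrollment before defining a hit. After staining and rinsing, give the larvae two hours in dye-free egg water, in the dark at 28.5°C. Siblings fade during this interval while mutants retain the dye. Once wild types stained alongside have dimmed, enroll only fish whose olfactory placodes remain bright, roughly one in four. Compare treated fish with vehicle-treated mutants at day six. This selection is not widely validated, so genotype every apparent rescue.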